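A treatment strong enough to change a molecule in one way may change it in others. My reading offers two examples. Heating membrane proteins in SDS is meant to unfold them for blotting, but can also clump them into a distinct band. That band then gets interpreted as something the cell made.

In synthesis, hot thiolate is meant to uncap a biaryl's two methylated sulfurs, but can remove one sulfur altogether and form a ring. The product has the expected symmetry by NMR, and it takes another measurement, such as accurate mass, to expose the missing atom.

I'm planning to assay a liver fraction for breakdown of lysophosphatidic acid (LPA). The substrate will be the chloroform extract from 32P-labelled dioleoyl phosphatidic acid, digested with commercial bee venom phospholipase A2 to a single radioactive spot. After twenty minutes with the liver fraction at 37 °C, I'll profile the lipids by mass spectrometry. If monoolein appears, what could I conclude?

There is a reactive step upstream of the one I mean to study, and its by-products would be attributed to biology, just as the clumped protein is. Commercial venom enzyme can itself yield monoglyceride, probably through a phosphatase contaminant. Like the NMR pattern, my single spot would look right despite a lost piece, because monoolein carries no 32P. I could credit the liver with making something that I had added.

Monoolein alone would therefore prove little, since the spot guarantees neither clean substrate nor its amount. I'll isolate LPA by preparative thin-layer chromatography, check for monoolein with primuline on a plate run in hexane/diethyl ether/acetic acid, 60:40:1, and quantify the stock by phosphate assay. Only monoolein above both time-zero and liver-free controls will count as liver activity.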